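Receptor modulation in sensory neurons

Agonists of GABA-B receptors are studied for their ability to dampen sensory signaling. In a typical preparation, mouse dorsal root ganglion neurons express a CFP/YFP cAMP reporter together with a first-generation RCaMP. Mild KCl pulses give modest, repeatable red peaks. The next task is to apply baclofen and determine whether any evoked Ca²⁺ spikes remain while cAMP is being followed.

The usual approach is to add the drug and treat vanished RCaMP peaks as vanished spikes. However, baclofen can reduce Ca²⁺ entry, and a sensor with a Kd around 1 μM barely registers a rise of 100 nM from rest. Weakened spikes may therefore look absent.

From the outset, include matched coverslips expressing RCaMP plus YC-Nano50, which has roughly twentyfold higher affinity. These must lack the cAMP reporter, because YC-Nano50 is also a CFP/YFP sensor. Stimulate both sets identically, with and without baclofen, keeping it present from before the first pulse through every wash.

Plot red intensity and the background-corrected yellow/cyan ratio relative to baseline. After confirming that both track untreated pulses, use YC-Nano50 to identify spikes as reversible, stimulus-locked rises exceeding those from buffer changes. If it alone responds, report surviving spikes in matched neurons. If it is also flat, check with ionomycin that it has room to rise. This precaution rests on limited observations in MIN6 cells, so the outcome in neurons must be measured.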